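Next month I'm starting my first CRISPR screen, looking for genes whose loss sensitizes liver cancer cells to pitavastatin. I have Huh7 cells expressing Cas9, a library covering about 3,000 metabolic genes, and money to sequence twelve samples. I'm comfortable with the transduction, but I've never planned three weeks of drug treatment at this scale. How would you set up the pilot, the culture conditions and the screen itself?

I'd screen three independent transductions at a dose that slows growth by about 20 to 30%, leaving room for sensitized cells to drop out. Sequence a starting sample and three endpoints from each: vehicle, pitavastatin, and pitavastatin plus mevalonate. The rescue arm shows which hits are on target. If the pilot's dose response is very steep, use that arm for a second dose and test rescue during validation.

For the pilot, confirm Cas9 activity, then run a five-day curve from about 10 nM to 20 µM. Carry three or four doses around the IC20 through two weeks of passaging at screening density, counting at every split, because statin toxicity builds with time. Check that 200 to 500 µM mevalonate restores growth.

Reserve one serum lot for everything, since its lipoproteins affect statin sensitivity. I'd use your usual medium with 10% FBS. Lipoprotein-depleted serum is better if cholesterol synthesis is your main interest, but needs its own titration. Use single-use drug aliquots, match DMSO at 0.1% or less, and stay below 80% confluence.

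Transduce at an MOI of about 0.3, select, and take the starting pellet around day seven. Keep at least 500 cells per guide throughout, or 1,000 if you can. At ten guides per gene, that minimum is 15 million cells per arm per replicate, or roughly five 15 cm dishes each. Split every three days with fresh drug, aiming for 10 to 12 doublings. If treated cultures stall, lower the dose before you lose coverage. Freeze pellets at every split so a late contamination won't cost you the screen.

Amplify enough genomic DNA to preserve coverage, about 150 µg per sample at that library size, and aim for 500 reads per guide. Compare drug with vehicle in MAGeCK or DrugZ, using the starting samples to confirm essential gene dropout. HMGCR, HMGCS1 and SREBF2 are plausible positive controls if your library includes them.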